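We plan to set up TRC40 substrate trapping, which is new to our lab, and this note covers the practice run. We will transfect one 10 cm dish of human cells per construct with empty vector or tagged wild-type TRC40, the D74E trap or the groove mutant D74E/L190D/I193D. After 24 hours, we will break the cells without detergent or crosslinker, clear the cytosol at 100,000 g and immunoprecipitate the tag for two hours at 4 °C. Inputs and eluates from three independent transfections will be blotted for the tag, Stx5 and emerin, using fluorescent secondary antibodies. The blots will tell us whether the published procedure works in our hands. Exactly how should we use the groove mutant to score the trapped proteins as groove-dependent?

The groove mutant should be compared with D74E, because both carry the trapping mutation and differ only in the groove. A comparison with wild type would confound impaired release with impaired binding.

A weaker substrate band could simply reflect poorer expression or recovery of the triple mutant. The tag blot addresses this, since substrate can be expressed per unit of recovered bait. Nonspecific binding is measured by the empty vector, and the absence of detergent favours preservation of hydrophobic contacts.

Should substrate also be divided by its input? The input here is cleared cytosol, and Stx5 and emerin are membrane proteins whose presence there can itself result from trapping. If the groove mutant holds less substrate in the cytosol, input and eluate will fall together. Dividing one by the other could cancel the very effect being tested, so a lower input should not automatically be treated as unequal loading.

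Must binding disappear? Two substitutions may weaken the groove without abolishing it, and association with endogenous TRC40 could contribute residual signal. Requiring an empty lane could therefore reject a true substrate.

For each transfection and substrate, subtract the empty-vector eluate signal and divide by the tag signal in the same eluate. Then divide the groove-mutant value by the D74E value. Score a protein as groove-dependent when D74E enriches it over wild type and empty vector, and this ratio falls clearly below one in all three transfections. Report the individual ratios, with inputs shown separately. As precautions, keep bands within the linear range and withhold a call if groove-mutant bait recovery is so poor that retained substrate would be undetectable.

Both Stx5 and emerin should be enriched with D74E and reduced with the groove mutant. That direction is likely, although the size of the reduction is uncertain.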